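A marker is known to be specific only among the cells in which someone has looked for it. Elsewhere it may pick out others.

The mouse line Aldh1l1-CreERT2 is used to delete genes in astrocytes, the brain's support cells. However, Schwann cells in tongue nerves can also express Aldh1l1. A targeted protein may therefore fall in nerves assumed to be untouched, with the consequences attributed to astrocytes.

Likewise, standard macrophage markers in inflamed mouse skin also label cells bearing the neutrophil marker Ly6G. Pooling the two inflates macrophage numbers and gives them credit for protective work done by their neighbors.

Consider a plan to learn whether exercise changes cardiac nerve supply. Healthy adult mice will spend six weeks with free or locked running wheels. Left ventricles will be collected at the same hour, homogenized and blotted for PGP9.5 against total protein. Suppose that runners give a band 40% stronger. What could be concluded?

The inference passes from one molecule to one cell type, so any other producer would be silently included. PGP9.5 corresponds to Aldh1l1 or the macrophage markers, and cardiomyocytes to the overlooked cells. A response of muscle could thus be published as nerve sprouting. Whether exercise alters myocyte expression is unknown.

PGP9.5 is the enzyme UCHL1, and limited evidence puts the cardiomyocyte share at around three-quarters in healthy mouse myocardium. The blot therefore cannot measure innervation even without injury. Conclude only that total myocardial UCHL1 increased. To test for sprouting, reserve sections and co-stain PGP9.5 with cardiac troponin T and tyrosine hydroxylase. Measure fibers outside myocytes as a fraction of myocardial area in matched regions, and report myocyte size alongside, because enlarged cells lower fiber density.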